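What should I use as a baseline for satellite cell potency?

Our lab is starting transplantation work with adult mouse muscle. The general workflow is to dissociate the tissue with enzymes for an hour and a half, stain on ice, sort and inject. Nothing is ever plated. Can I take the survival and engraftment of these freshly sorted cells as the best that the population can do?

You would probably underestimate their potency and blame the cells for harm done during preparation. Warm enzymatic digestion turns on p38 and JNK within 40 minutes. These stress kinases promote early activation and death without any plating, and cold staining comes after the damage has begun.

Protect the cells from dissection onwards with both SB202190 at 10 µM and SP600125 at 2.5 µM, since the pair works better than either alone. Use those concentrations for digestion, red cell lysis, staining, sorting and collection, and a tenth as much for harvesting and washing.

Also cut the time at 37 °C to about 40 minutes. Halfway through, let the tissue settle, draw the released cells off into ice-cold buffer containing both drugs, and add new digestion mix to what remains.

Run a vehicle-only preparation alongside. Treated cells should show less phospho-HSP27 and phospho-c-JUN after digestion, and better viability. The engraftment evidence is modest, and shorter digestion has not been tested separately for that outcome, so confirm the gain in your own hosts.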